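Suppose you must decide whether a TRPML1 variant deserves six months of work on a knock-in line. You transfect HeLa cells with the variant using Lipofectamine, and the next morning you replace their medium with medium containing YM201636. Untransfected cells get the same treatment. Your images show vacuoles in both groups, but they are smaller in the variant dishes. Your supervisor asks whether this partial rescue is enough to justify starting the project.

You cannot decide yet, because only the variant dishes contained transfection reagent. YM201636 can precipitate with the residue left by one medium change, so your rescue might simply be a lower dose. Those small vacuoles are no reassurance, since even 100 nM causes mild vacuolation in HeLa cells over four hours.

Repeat the experiment, adding a mock transfection. Rinse all dishes at least three times with warm complete medium, then apply drug diluted in fresh medium. If mock cells respond less than untransfected cells, wash more. Pursue the variant only if it still protects relative to washed mock cells.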